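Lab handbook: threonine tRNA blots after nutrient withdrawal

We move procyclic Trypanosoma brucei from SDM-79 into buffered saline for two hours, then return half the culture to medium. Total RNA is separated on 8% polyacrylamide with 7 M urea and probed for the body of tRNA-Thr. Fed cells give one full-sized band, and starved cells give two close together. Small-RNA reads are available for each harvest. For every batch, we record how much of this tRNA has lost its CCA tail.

Expect the tailless tRNA in the **upper** band. It is three nucleotides shorter but runs more slowly in this system, possibly because of residual folding. Labelling by size would swap the two forms.

1. Load fed, starved and refed RNA together, because the trimmed band should appear with starvation and fade quickly with feeding.
2. Deacylate an aliquot in mild alkali, which removes any shift caused by charging.
3. Ligate an adapter to that aliquot with a splint requiring the complete CCA end. This is the deciding test, because only intact tRNA can shift. Include fed RNA to show that ligation works.
4. Reprobe for leader and trailer, which would reveal a precursor.
5. Count complete, partial and missing tails in the reads, remembering that the genome does not encode CCA. Compare trends only, since libraries are biased.
6. When ligation, reads and timing agree, record trimmed / (trimmed + intact) from the unligated lane. Omit the 3′ half near 37 nucleotides, which is a separate product.

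Establish the order afresh for any other tRNA or gel.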